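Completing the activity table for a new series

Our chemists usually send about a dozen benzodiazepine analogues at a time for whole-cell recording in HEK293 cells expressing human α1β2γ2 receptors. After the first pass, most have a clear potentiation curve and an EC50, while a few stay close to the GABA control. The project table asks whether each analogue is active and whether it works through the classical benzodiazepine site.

Give every flat or inhibitory analogue a full curve in flumazenil before filling in its row. Potentiation at the classical site can offset inhibition elsewhere, so reserving the antagonist for obvious hits can leave active compounds labelled inactive.

1. Cover about 1–3000 nM with and without 3 µM flumazenil. Start with analogues bearing a 4′ halogen on the pendant phenyl, the strongest suspects, but test the others too, because structure cannot settle the matter. Clear potentiators need flumazenil only near EC50 and EC80, with full curves if activity survives.

2. Set GABA near EC10 to leave room for potentiation. Pre-apply compound and flumazenil so that both have time to bind.

3. Show that flumazenil abolishes diazepam potentiation, since everything depends on that block. Replace cells when washout is poor to avoid carryover.

4. Compute A = I(GABA + compound) / I(GABA) and B = I(GABA + flumazenil + compound) / I(GABA + flumazenil). Correct each against time-matched controls, or rundown may pass for inhibition.

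5. Complete four or more independent experiments. To guard against noise, require inhibition to be concentration-dependent, with a plateau confidence interval excluding 1.

6. Read the curves as a pair, because A shows only the net effect. For flat A and falling B, enter "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions." For two flat curves, enter "no detectable modulation under these conditions" and test silent binding by diazepam competition. A rising alone indicates classical-site potentiation, and matching falls indicate inhibition independent of that site. If both rise, extra flumazenil should suppress competition but spare action elsewhere.

7. Where possible, check unmasked inhibition on receptors lacking a functional benzodiazepine site, where it should need no flumazenil. This matters because cancellation is inferred from limited evidence at one subtype, and the inhibitory site is unknown.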